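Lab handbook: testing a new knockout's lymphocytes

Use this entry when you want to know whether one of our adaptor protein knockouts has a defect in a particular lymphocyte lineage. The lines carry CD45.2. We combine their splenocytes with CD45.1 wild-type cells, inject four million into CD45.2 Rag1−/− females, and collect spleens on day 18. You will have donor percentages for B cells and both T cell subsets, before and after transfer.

1. Always run CD45.2 wild-type littermates against the same competitors, because CD45.1 CD8+ cells can win two- to tenfold without any knockout.
2. Match hosts, sex, dose and harvest day within each experiment, because this bias is variable and little studied.
3. Calculate log2(output ratio/input ratio) per mouse and lineage, using CD45.2/CD45.1. Subtract the control mean from the knockout mean to remove the background contribution.
4. Label uncontrolled CD8+ deficits as confounded even when CD4+ and B cells are balanced, because the bias spares those lineages.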